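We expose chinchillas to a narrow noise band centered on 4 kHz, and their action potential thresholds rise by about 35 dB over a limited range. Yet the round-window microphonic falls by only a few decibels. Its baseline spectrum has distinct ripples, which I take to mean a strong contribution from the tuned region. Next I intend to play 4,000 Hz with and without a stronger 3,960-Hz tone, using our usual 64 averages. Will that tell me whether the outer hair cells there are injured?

It probably will not with 64 averages. Your stronger tone suppresses cells at the probe's peak, where rapid phase rotation makes their currents nearly cancel. Expect the part removed to be about 18 dB below the whole microphonic. Even that little produces 2-dB ripples.

Keep the suppressor at the place you care about, 4,000 Hz, and lower the probe to about 1,900 Hz. Those cells then respond almost in step, giving a residual roughly 8 dB down. It describes the 4-kHz place, although you read it at 1,900 Hz.

Use separate speakers, with the probe at 30 and the suppressor at 55 dB SPL. Subtract the complex probe-frequency amplitude with the suppressor from that without it. To retain your present signal-to-noise ratio at D dB down, multiply averages by 2 × 10^(D/10). That means around 800 per condition, against 8,000 for your design.

Sweep the pair at a fixed ratio before and after exposure, watching for steep phase slopes below 2 kHz, which suggest neural contamination. These estimates are provisional, so confirm them in your baselines.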